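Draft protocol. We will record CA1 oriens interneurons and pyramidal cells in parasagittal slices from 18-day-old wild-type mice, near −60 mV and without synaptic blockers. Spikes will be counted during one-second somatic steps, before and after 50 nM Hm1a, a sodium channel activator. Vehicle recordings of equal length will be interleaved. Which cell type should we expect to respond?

Comments. Drift during whole-cell recording is the obvious concern, but the interleaved vehicle cells will reveal it.

More important is that the test input enters by a different route from the natural one. A signal introduced beyond an amplifying stage says little about changes in that stage, and a strong signal can conceal a shift that would decide a marginal response.

Here, the pipette probably bypasses dendritic amplification of synaptic input. Counts may stay flat in both cell types, and you would call responsive neurons insensitive. When a synaptic potential barely reaches threshold, however, a few millivolts turn a failure into a spike.

Test Hm1a with fixed synaptic drive, starting near 50% firing. Expect spike probability to rise by about 0.3 in oriens interneurons. Expect a rise in pyramidal cells too, despite intact inhibition and the enrichment of NaV1.1 in interneurons. Revise as follows.

1. Stimulate the Schaffer collaterals, keeping holding current within 50 pA.
2. Adjust the intensity for each cell until ten shocks at 1 Hz evoke four to six spikes.
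3. Apply Hm1a and repeat at exactly that intensity.
4. Compare each cell type's mean change in spike probability with its vehicle group.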